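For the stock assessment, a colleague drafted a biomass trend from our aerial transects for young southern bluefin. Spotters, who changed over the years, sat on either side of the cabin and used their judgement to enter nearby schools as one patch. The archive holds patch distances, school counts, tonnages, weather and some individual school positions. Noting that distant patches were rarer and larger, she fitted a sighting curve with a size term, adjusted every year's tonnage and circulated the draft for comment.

The detail that stands out is that the spotters decided what counted as a patch. Schools straddling the track can be claimed as two patches, one from each seat, while the same arrangement miles away becomes one. This alone can make distant patches rarer and larger. Her curve would then multiply biomass by the biomass-weighted mean of 1/p, with p the fitted detection probability, to replace fish already in the archive. Neither a size term nor a good fit rules this out.

My review asked above all for plots of total schools and total tonnes across equal-width distance bands, since relabelling patches cannot alter those amounts. She should draw them for each year and overall, using school positions where possible, alongside patch counts and mean schools per patch. Resampling transects will show whether scatter or a few huge patches might be hiding a downward slope.

If the totals slope down, she needs a narrower strip or a detection function, best fitted to individual schools with school biomass as a covariate. If they are flat to a distance w, she should use strip density, ΣB/(2wL), where ΣB is tonnage within w and L is distance searched. She should bootstrap transects for intervals and try tighter widths for stability. Counting boundary patches whole is tolerable in a consistent index, although it exaggerates absolute density.

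The trend also needs common observers and conditions. I suggested calibrating spotters from independent estimates of the same schools and their sighting counts on shared flights. Two log-link models follow: gamma for tonnes per sighting, and Tweedie for sighting counts, with log effort and log spotter efficiency as offsets. She should choose among temperature, wind, haze, swell and cloud by AIC, examine simulated residuals, and use random space-time interactions where strata are sparse. The predictions are then multiplied at fixed conditions and summed by area, with uncertainty propagated from both.

Finally, flatness suggests uniform detection only if lines were laid independently of the tuna. The approach lacks validation against true abundance, so without surfacing and sighting probabilities she should present a relative index.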